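Slowness and failure look identical until enough time has passed, so a deadline taken from a fast process misclassifies a slow one.

Consider a bacterial mutant that competes poorly in bean leaves. Restoring its missing gene on a plasmid can cure the defect, but the cure may show much later than the defect does, possibly because gene dosage is altered. An early harvest says that rescue failed.

Likewise, rare sugar-binding proteins displayed on phage may be enriched only modestly by each round of selection. After the usual three rounds, picking a few dozen clones finds none, although more rounds could recover them. The mechanisms differ, but both experiments end too soon.

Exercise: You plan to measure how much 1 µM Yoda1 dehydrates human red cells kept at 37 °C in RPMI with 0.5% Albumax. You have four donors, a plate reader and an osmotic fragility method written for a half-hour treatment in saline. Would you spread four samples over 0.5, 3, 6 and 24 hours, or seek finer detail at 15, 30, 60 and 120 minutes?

Solution: The closely spaced series assumes that speed carries over between conditions, and if it doesn't, every point may precede the response. Its last sample corresponds to the early leaf harvest or the third selection round. You would report no dehydration in cells that were going to dehydrate.

Choose the wide series. The size of the lag cannot be deduced and must be learned: this dose takes about 6 hours to dehydrate cells detectably in RPMI/Albumax, compared with 30 minutes in saline containing 2 mM calcium. Lower calcium is the probable reason. Expect overlap with donor-matched vehicle at 0.5 and 3 hours, and a shift toward lower tonicity at 6 and 24. Add a half-hour treatment in the calcium saline to verify the drug and assay.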